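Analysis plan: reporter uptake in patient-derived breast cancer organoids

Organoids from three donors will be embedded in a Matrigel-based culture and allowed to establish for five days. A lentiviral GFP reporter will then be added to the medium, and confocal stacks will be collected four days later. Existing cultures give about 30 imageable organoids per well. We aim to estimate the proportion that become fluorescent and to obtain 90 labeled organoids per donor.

The primary condition will be packed 0.5 wt% alginate microgels mixed 1:1 with cold Matrigel, seeded near the surface and set at 37 °C for 5–10 minutes. Pure Matrigel will serve as a control, because once set it prevents nearly all transduction. We will not use its yield or published bulk alginate pore sizes to predict delivery through the composite, where most organoids should be labeled.

The primary outcome will be positive organoids divided by all imageable organoids, reported by donor, matrix and depth. Vector-free wells will define the threshold. The labeled fraction of cells within each organoid will be reported separately, since positivity does not imply uniform labeling.

Suspension-transduced organoids will be embedded in both matrices. Similar labeling in those controls, alongside a difference after gelation, would point to vector access.

Assuming 0.8 positivity, each donor requires 90 ÷ (30 × 0.8), rounded up to four composite wells. Because supporting evidence is narrow, a pilot will fix dose and exposure and replace that assumption.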